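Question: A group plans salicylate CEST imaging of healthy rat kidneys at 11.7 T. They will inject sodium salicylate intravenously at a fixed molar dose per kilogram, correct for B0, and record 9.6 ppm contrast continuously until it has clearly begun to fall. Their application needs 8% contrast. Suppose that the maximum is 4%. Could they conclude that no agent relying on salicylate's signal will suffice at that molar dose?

Model answer: One might first fear that they had missed the peak, but recording through to the decline rules that out.

The doubtful step is treating direct administration of the detected substance as the best case. A precursor yielding one product molecule cannot supply more in total, but an image reports local concentration. If the precursor distributes differently and is converted promptly, more product may end up in the organ of interest.

Here the 4% would describe salicylate delivered as its sodium salt. Aspirin, though silent at 9.6 ppm, releases the same molecule on meeting esterases, and binds albumin less tightly. The result could therefore understate what is attainable and lead the group to drop a feasible application.

They could not draw that conclusion. In healthy mouse kidneys, intravenous aspirin DL-lysine gives a quicker rise and about triple the contrast of equimolar sodium salicylate. The evidence is slender, improved delivery is only the suggested cause, and the advantage is not established in rats, so it is grounds for a check.

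They should establish that rats tolerate the matching dose of freshly dissolved aspirin DL-lysine, then compare the two agents with identical saturation and baseline subtraction. Scans should last at least 60–70 minutes, since the mouse peak at 30–40 minutes may shift in rats. If the advantage carries over, the aspirin curve should climb higher, and its peak will show whether it meets their 8% requirement.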